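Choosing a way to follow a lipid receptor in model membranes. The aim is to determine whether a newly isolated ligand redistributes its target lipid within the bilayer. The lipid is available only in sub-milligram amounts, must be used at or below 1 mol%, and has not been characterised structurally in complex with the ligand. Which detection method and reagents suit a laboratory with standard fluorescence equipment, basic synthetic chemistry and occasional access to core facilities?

I'd attach a small fluorophore to the lipid and image it in giant unilamellar vesicles. Redistribution appears directly as an even rim becoming patchy, and each preparation needs only about a microgram of receptor or less. Widefield microscopy will do for screening, with core confocal time saved for quantification.

Because the binding site is unknown, label position matters most. Ligands usually recognise the headgroup, so a label at the far end of the chain is safest if it is synthetically accessible. Otherwise, couple an NHS ester dye to an available amine, working on 50 to 100 µg, then purify and confirm by mass spectrometry. That amine may lie in the recognised region: on lipid II, for example, a dye on the stem lysine can hide clustering by a ligand that grips the stem. BODIPY FL is my first choice for its brightness and lack of charge. NBD is smaller and cheaper, but bleaches faster and responds to its environment. Check that the ligand still binds the labelled lipid and that unlabelled lipid competes.

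Electroform DOPC vesicles with 0.2 to 0.5 mol% labelled receptor and 0.1 mol% of a far-red lipid marker. Image before and after a ligand titration, measuring receptor enrichment relative to the marker so that folds aren't mistaken for clusters. Include buffer alone, the same dye on an irrelevant lipid and, if available, a known clustering ligand. Score a few dozen vesicles from each of three preparations.

An even rim doesn't exclude clusters below optical resolution. For those, use extruded vesicles in a fluorimeter and measure FRET between donor-labelled and acceptor-labelled receptor, keeping the total at 1 mol% or less. Pyrene excimer fluorescence is an alternative needing only one derivative, though it requires UV excitation.

If labelling abolishes binding, keep the lipid native and label the ligand, accepting that this reports the receptor's position indirectly. Atomic force microscopy on supported bilayers at a core facility makes a good label-free check. Use that or a second label position before trusting a negative, since a dye might spare binding yet disturb clustering. Rehearse the chemistry on a cheap analogue before committing your stock.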